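A hatchery worker would naturally assume that sole semen can be collected, measured and only then diluted. That short delay reduces sperm motility and storage life, probably because unavoidable urine sets the cells off early. Collecting straight into storage solution works better. In general, a protective step cannot cover the time before it is applied.

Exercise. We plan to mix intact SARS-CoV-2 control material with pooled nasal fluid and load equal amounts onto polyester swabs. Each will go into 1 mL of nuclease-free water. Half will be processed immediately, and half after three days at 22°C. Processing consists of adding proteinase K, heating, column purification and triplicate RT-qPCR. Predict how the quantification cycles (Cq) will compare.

Solution. Equal inputs suggest equal readings, but one set lingers in a biologically active fluid before treatment. Under those conditions, damage can accumulate for as long as the delay lasts. Nasal RNases take the place of urine, viral RNA that of sperm, and the protease that of the belated storage solution.

The held swabs will probably give later Cq values, as though they had received less virus. The size cannot be deduced, but at ideal efficiency a 3.3-cycle delay would mean a tenfold loss.

To guard against this, have proteinase K in the water when the swab enters. Expect Cq then to stay level for three days, probably because the RNases are themselves digested. Although dilute enzyme sounds perishable, tubes containing 1 mL at 0.4 mg/mL can be made about two weeks ahead and stored on the bench. Include such a set at both time points, and heat it with the caps still on, at 37°C for 30 minutes and 75°C for another 30, handling it as infectious until inactivation has been validated.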